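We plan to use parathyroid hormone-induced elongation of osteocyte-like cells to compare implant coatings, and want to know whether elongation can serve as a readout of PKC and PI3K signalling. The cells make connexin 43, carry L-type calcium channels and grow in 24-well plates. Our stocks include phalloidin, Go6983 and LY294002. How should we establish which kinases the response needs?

The convenient route would rest each assignment on one compound. But a compound suppresses everything it touches, and when two of those things influence the outcome, the named target collects the credit for both. In DNA replication research, recovery of reversed forks with the nuclease inhibitor mirin is read as proof that they were being digested, although mirin also affects a competing pathway and may cause more to form.

Here the second pathway could be calcium entry. Go6983 at 10 µM and LY294002 at 25 µM each prevent elongation, and both reportedly affect L-type channels. We might end up ranking coatings for "kinase signalling" with a response that needs neither kinase.

One shared off-target can implicate both enzymes, however reproducible the block, healthy the cells or convincing the phosphorylation blots. Before comparing coatings, pair Go6983 with a PKC pseudosubstrate, and LY294002 with wortmannin at up to 1 µM. Replenish wortmannin and confirm that phospho-Akt stays low. Test whether the PKC activator PMA is sufficient for elongation, and titrate the channel blockers nifedipine and diltiazem, treating effects at high doses as provisional. Adopt elongation as a kinase's readout only if independent ways of inhibiting that kinase prevent it.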